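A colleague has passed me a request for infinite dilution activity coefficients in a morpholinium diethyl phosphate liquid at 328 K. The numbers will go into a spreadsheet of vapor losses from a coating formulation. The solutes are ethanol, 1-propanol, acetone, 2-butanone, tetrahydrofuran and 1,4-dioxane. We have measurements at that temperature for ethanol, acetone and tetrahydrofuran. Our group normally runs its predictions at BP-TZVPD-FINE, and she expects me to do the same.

Is there any reason to leave our usual COSMO-RS setting? There would be if I needed absolute values for hydrocarbons. With this kind of liquid, FINE can overpredict alkanes by an order of magnitude, and cycloalkanes and alkenes severalfold. The cheapest option, BP-SVP-AM1, generally gets nearest for those, although it underpredicts, and BP-TZVP underpredicts more.

My six compounds are two alcohols, two ketones and two cyclic ethers. Those are the families FINE handles well, so the hydrocarbon problem doesn't arise. I'll run the job as usual.

1. I'll prepare the six solutes and both ions at BP-TZVPD-FINE and select the corresponding parametrization, noting its release.
2. I'll calculate γ∞ at 328 K with the solvent entered as an equimolar mixture of the ions.
3. I'll look at which mole fraction convention the output uses. If it counts the ions separately, I'll divide γ∞ by two. If it already uses ion pairs, I'll leave it alone.
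4. I'll make our routine comparison with the three measured values, taking ln(predicted/measured) for each. Errors of up to a few tens of percent wouldn't surprise me. Other groups have had mixed outcomes, so this check is worth doing, though one compound per family is only a spot check. If all three come out about double, I'll revisit the convention first.
5. I'll enter the measurements for ethanol, acetone and tetrahydrofuran, and clearly labeled predictions for the other three.
6. I'll vary the predictions by about 30%, or more if my spot check calls for it, so she can see how much the vapor losses move.

I'll label the sheet as applying at 328 K, since agreement there doesn't establish the temperature dependence. Then I can send it back to her.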